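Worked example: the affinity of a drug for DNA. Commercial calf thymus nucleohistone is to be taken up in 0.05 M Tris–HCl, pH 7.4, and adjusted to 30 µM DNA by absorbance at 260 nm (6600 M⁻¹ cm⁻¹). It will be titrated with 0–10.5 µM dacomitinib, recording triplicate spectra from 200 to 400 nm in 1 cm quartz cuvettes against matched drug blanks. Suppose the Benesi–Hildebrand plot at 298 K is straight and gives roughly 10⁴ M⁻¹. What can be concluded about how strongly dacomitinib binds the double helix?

Let's follow a dacomitinib molecule into the cuvette. It meets nucleohistone, which is DNA packaged with roughly its own mass of histones. Nothing in the preparation removes them: 50 mM Tris leaves the core histones bound, since stripping them takes something like 2 M salt. Our drug therefore encounters DNA that is bent, partly neutralised and partly covered, along with protein surfaces it might bind.

Could that protein matter enough? Histones absorb weakly at 260 nm, so our DNA concentration may be only modestly wrong, provided the suspension scatters little. Binding is the larger problem. We could reasonably dismiss a trace of protein in purified DNA, but here roughly three quarters of the DNA may be wrapped in nucleosomes. Histones could weaken the apparent affinity by hiding sites or strengthen it by supplying others. Our drug blanks subtract the free drug's absorbance and correct neither effect.

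Does the straight line reassure us? Benesi–Hildebrand analysis assumes that free titrant approximately equals added titrant, yet we have at most 10.5 µM drug against 30 µM nucleotides, or 15 µM base pairs. At 10⁴ M⁻¹, roughly 10–20% of the drug could be bound, which is a modest error. More seriously, we fill less than about a tenth of the sites, so the intercept that sets the constant is poorly determined. A mixture of weak sites would also give a straight line.

We can conclude only that the spectra suggest an interaction with nucleohistone, with a loosely determined apparent constant near 10⁴ M⁻¹. That does not establish the affinity for the double helix. To get that, we should use purified, protein-free calf thymus DNA or a synthetic duplex, hold the drug concentration fixed, and titrate DNA into the hundreds of micromolar. We would follow the drug's band above 300 nm against DNA blanks and fit the binding curve directly.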